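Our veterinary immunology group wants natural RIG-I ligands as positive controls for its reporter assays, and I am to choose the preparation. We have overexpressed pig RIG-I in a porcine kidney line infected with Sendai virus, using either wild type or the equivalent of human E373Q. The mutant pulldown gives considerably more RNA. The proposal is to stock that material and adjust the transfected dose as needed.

I would stock the wild-type material. Raising the dose only compensates if the mutant has kept the viral ligands and added some inert RNA. RIG-I uses ATP hydrolysis to get off host duplexes, and a mutant that cannot do so seems to be used up on them, particularly on 28S rRNA. The fuller tube may have almost no activity. Neither strong signaling by this mutant nor good binding to pure ligand would change my mind, since neither shows what it captures in cells.

I am extrapolating from overexpression in human cells, where competition is itself inferred, so I need to test the pig samples.

First, I will prepare background RNA from infected cells using an unrelated bait and an RNA-binding mutant. If available, the equivalent of K270I will help separate defects, because loss of ATP binding should leave the recovered RNA stimulatory.

Next, I will measure RNA per recovered protein and call the mutant-to-wild-type ratio Y. I will also look for a higher 28S:18S ratio in the pulldown than in its input.

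Then I will transfect about 250 ng of each RNA per well in 24-well plates, along with serial dilutions of wild-type RNA. After subtracting background, I can read off relative activity per mass, A. The decision rests on A × Y. A value near one would support simple dilution, while the much smaller value I expect would mean that active RNA is missing. If nothing rises above the controls, I will give an upper bound.

Finally, I will measure viral RNA in inputs and pulldowns, in case mutant-driven interferon curtailed the infection, and combine both preparations to check for inhibition. Any confirmation of selectivity with purified proteins will need ATP, since wild type also clings to ribosomes when it has none to hydrolyze.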